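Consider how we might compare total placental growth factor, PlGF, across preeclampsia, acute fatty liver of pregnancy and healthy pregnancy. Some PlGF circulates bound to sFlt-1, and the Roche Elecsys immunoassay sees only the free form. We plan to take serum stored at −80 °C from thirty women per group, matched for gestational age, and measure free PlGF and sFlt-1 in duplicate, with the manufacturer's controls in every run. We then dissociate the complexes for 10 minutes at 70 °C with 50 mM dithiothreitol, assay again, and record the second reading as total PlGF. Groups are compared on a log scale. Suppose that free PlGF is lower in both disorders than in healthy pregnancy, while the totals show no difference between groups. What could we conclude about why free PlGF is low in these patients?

We could conclude nothing about why free PlGF is low, because our second reading would not measure total PlGF. Equal totals would seem to show that normal amounts circulate and are simply bound by sFlt-1, but that requires PlGF to survive dissociation in a form the assay recognizes.

We might get away with heat alone, since PlGF is stabilized by disulfide bonds. However, 50 mM dithiothreitol at 70 °C will reduce those bonds, separating the dimer and unfolding the cystine knot of each subunit. Antibodies that recognize native PlGF would probably miss most of it, and carried-over reductant could also damage the assay antibodies. Treating all groups alike does not rescue the comparison, because readings pushed toward the detection limit will look similar whatever the starting concentrations. The untreated manufacturer's controls would still pass.

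We should drop the dithiothreitol and validate a nonreducing dissociation step, checking recovery of PlGF spiked into serum with and without excess sFlt-1. Only with good recovery would equal totals support sequestration as the explanation.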